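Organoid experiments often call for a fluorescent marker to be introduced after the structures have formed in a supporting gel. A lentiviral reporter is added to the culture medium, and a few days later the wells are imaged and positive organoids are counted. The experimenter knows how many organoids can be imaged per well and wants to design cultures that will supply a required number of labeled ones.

Most people would first embed in pure Matrigel and add vector on top. However, an organoid turns positive only if the vector both reaches it and transduces its cells. Suspension transduction tests the second requirement alone. When that works and delivery through set Matrigel yields almost nothing, access is the likely limit, so the matrix is the thing to change.

Mix packed 0.5 wt% alginate microgels 1:1 with Matrigel at 4 °C, seed near the surface, set at 37 °C for 5–10 minutes, and add vector to the medium. Most organoids can then be labeled. This step cannot be deduced from the ingredients, since Matrigel's behavior and conventional alginate's tight mesh both wrongly suggest failure. The mechanism remains unsettled, and adding more alginate can distort growth.

With n imageable organoids per well and positive fraction p, each well supplies np. Obtaining N therefore takes N/(np) wells, rounded up. Begin with p at 0.8–0.9. Because support is limited to one organoid type and reporter, measure your own p alongside pure Matrigel, suspension and vector-free controls.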